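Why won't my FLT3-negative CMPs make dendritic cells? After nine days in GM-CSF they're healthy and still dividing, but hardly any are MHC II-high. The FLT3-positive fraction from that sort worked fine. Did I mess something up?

Probably not, since your FLT3-positive cells show that the medium and staining work. Day 9 is most likely too early. The ready DC precursors sit in the FLT3-positive fraction, while FLT3-negative CMPs appear to take a longer route through granulocyte-monocyte progenitors, so their DCs peak after the second week.

Keep them until day 21, feeding with 20 ng/mL GM-CSF every two to three days and splitting to below a million per mL, since crowding can hold them back. Expect to harvest around days 16 to 21, but count CD11c-positive MHC II-high cells on days 14, 17 and 21 to find your own peak. Try 10 ng/mL IL-4 in one well, where timing may differ.

Meanwhile, stain for CD11c, Ly6G and CD64, and give a spare well 100 ng/mL LPS overnight. CD11c-positive cells that turn MHC II-high and CD86-high suggest immature DCs. Some neutrophils and macrophages are expected. If DCs are still scarce by day 21, or you need them sooner, use the FLT3-positive fraction.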